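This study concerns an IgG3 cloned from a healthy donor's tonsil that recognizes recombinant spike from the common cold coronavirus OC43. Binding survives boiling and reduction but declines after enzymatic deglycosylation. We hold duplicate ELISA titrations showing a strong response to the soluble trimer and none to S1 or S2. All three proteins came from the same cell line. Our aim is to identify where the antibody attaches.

Fragment titrations arise from separately expressed proteins, each of which may expose epitopes or process glycans differently. S1 can therefore be negative while a domain within it binds strongly, despite a shared host. The cause and frequency are unsettled, so no subunit result will exclude a domain.

1. We will titrate trimer, subunits and every individual domain together, retaining the IgG3 isotype and including two control antibodies per domain where available.
2. We will compare antigen from ordinary and GnTI-deficient cells, verifying the latter's lower mass. Weaker binding will indicate dependence on processed glycans.
3. In any positive domain, we will remove every N-linked site individually, complex-type sites included. Each mutant's score will be its area under the titration curve divided by the wild-type area. Reduced scores will nominate contacts, whose glycan class we will check by site-specific mass spectrometry.
4. Because fragments can offer incidental contacts, we will test single and combined candidate knockouts, and a region deletion, in soluble trimer.

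Unchanged trimer binding could mean an incidental contact or compensation by other glycans. In that event, our conclusion will cover only the isolated domain.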